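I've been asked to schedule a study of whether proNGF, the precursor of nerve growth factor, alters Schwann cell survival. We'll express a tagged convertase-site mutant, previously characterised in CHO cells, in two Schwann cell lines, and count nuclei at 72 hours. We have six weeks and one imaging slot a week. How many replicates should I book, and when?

Every replicate would rest on a switch being fully off in cells where nobody has looked. Suppressed processes often keep running, and by different amounts in different settings. Repressed T7 promoters in bacteria still leak, and the leak grows with polymerase level, so a floor measured in one setup doesn't transfer.

My switch is the mutation, and my setting is each line's proteases. If mature NGF forms, I'll credit its effects to precursor, and replication will only make me surer of the mistake.

I can't assume that happens with NGF. But GDF15 R193A, which resists cleavage in SW480, gives mature-sized protein in Caco-2, possibly through another motif at residues 209–212.

So week one goes to validation. I'll scan the entire precursor for backup motifs, then blot medium from empty vector, wild type and mutant in both lines, with CHO alongside. I'll calculate mature signal over mature plus precursor. I'll provisionally book five weekly replicates, and confirm them only for lines where the mutant's mature signal is negligible.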